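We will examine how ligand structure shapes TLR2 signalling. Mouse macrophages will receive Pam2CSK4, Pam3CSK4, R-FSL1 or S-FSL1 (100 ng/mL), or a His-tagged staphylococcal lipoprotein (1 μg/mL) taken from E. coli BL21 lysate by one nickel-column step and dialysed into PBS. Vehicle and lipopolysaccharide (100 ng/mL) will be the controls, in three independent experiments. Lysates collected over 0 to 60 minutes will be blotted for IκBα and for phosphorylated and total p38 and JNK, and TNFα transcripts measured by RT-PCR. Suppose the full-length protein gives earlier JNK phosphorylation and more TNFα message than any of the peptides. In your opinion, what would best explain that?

Only the protein comes from E. coli, and one nickel step plus dialysis will not reliably remove lipopolysaccharide. Just 0.1–1% contamination by mass would deliver 1–10 ng/mL, enough to activate macrophages through TLR4 and plausibly accelerate JNK phosphorylation and increase TNFα message. The synthetic peptides lack this source of contamination, and the lipopolysaccharide control cannot exclude it. Dose is a weaker explanation, since a roughly 30 kDa protein would be about 33 nM, against 60–80 nM for the peptides.

Measure endotoxin, remove it, and repeat in TLR4-deficient and TLR2-deficient cells before crediting ligand structure. Until then, the best explanation is co-purified endotoxin adding TLR4 signalling to any TLR2 response.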